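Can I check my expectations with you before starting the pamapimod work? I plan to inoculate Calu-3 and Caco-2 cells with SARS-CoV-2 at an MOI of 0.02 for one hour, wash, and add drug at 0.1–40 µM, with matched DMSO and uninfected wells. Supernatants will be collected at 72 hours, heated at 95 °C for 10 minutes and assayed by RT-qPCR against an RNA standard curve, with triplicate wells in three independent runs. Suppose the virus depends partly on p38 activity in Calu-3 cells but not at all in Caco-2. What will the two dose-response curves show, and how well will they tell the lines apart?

Pamapimod inhibits cellular p38 at submicromolar concentrations, so a real dependence should appear near the bottom of your range and level off as the kinase becomes fully inhibited.

Three days of exposure could lower virus output by harming the cells. To mimic your expected result, though, it would need to harm Calu-3 selectively at those low doses, which is unlikely for a fairly selective p38 inhibitor. Toxicity is more credible at 20–40 µM, so read viability in your uninfected drug-treated wells before interpreting a drop there.

The late harvest could also narrow the difference if control cultures plateau while treated ones catch up. That could hide a slight delay, but with the drug present throughout, a sustained reduction in yield should remain visible. A 48-hour sample would help if the effect looks small.

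I expect Calu-3 RNA to fall with dose towards a floor above background, while Caco-2 stays near its DMSO value, perhaps dipping nonspecifically at the top. Normalized to each line's own control, the curves should separate best at roughly 1–10 µM, clearly so if the reduction is severalfold. Calu-3 may already respond at 0.1 µM, so add lower doses if you want an EC50.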